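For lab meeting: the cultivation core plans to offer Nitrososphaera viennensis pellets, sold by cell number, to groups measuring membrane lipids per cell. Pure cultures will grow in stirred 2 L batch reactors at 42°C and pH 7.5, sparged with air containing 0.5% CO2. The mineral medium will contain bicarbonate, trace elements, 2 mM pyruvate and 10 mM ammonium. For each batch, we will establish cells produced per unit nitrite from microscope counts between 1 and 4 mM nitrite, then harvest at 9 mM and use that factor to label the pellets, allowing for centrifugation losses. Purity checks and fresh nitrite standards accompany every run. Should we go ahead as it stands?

Let's start with the ammonium. At pH 7.5 and 42°C, a few percent is free ammonia, so sparging can strip some. That might keep us from reaching 9 mM nitrite, but it won't bias a factor based on nitrite actually formed. Evaporation concentrates cells and nitrite together. Purity checks address contaminants eating pyruvate or nitrite, and fresh standards address assay drift.

Next we follow the energy from that oxidation into cells. Our factor describes growth between 1 and 4 mM nitrite, yet more than half of the final nitrite is made after that window closes. By harvest, ammonium has fallen to 1 mM or less, nitrite has more than doubled, and the cells have had longer to deplete available trace metals and the pyruvate that scavenges peroxide. Ammonia oxidisers can keep making nitrite while division slows, spending the energy on maintenance and repair. We don't know how much that happens here, but even a perfectly straight early calibration cannot exclude it, and repeating it for every batch would repeat the same bias.

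The cells we do make must then reach the bottle. Any that attach to the walls, impeller or sparger keep contributing nitrite but stay behind at harvest, and that share may grow as the run ages. Our centrifugation allowance covers neither these cells nor those never produced.

Both effects make the label too high. As an illustration, if the yield of suspended cells halved after 4 mM, we would have 6.5 units of cells while claiming 9. Customers dividing their lipid measurements by our number would get values about 28% too low, with nothing to alert them.

So we shouldn't go ahead with this labelling, because it carries a real risk of systematically overstating the very quantity we sell. We can keep the cultivation as it is, use nitrite to time the harvest, and label the pellets from a direct count of the pooled, resuspended harvest as we aliquot it.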